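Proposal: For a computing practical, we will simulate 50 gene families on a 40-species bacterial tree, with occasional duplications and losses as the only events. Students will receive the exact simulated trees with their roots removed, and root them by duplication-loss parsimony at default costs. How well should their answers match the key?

Review: Choosing a root by the cheapest explanation invites caution, since it can fail when sideways moves or mistaken branches confuse the history. In real bacterial families, one therefore raises the transfer cost, and turns to minimal ancestor deviation when heavy transfer would draw roots tipward or the trees are unreliable.

Those troubles need transfers or reconstruction errors, and your exercise contains neither. No gene moves between species, the scoring has no transfer to underprice, and the topologies are exact.

Expect most answers to be at or close to the true root, with occasional ties between neighbouring branches. Keep the default costs, have students report all equally cheap roots, and run the practical as proposed.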